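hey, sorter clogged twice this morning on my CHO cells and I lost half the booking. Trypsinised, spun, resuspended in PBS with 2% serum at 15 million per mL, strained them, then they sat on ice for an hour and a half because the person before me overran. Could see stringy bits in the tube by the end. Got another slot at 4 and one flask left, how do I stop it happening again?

Those strings are almost certainly DNA from dying cells gluing the rest together, made worse by the long, dense wait after straining. Add DNase, dilute the cells and strain at the last moment.

- Check the sorter is running on time before you harvest, about 30 minutes ahead. The cells are happier waiting in the flask.
- Trypsinise just until you have single cells, quench, and spin at 200 g for 5 minutes. Flick the pellet loose before adding buffer.
- Resuspend in HBSS with calcium, 1% BSA or your 2% serum, 5 mM magnesium chloride and 100 µg/mL DNase I. Give it 15 minutes at room temperature and leave the DNase in. Skip EDTA, which blocks it.
- Aim for 5 million per mL, and pass through a 35 to 40 µm strainer right before loading.
- Ask for the 100 µm nozzle now, plus a sample line flush, and keep the flow rate modest.

If you can't find DNase by 4, use calcium- and magnesium-free PBS with 1% BSA and 2 mM EDTA. That won't digest DNA, but it reduces sticking.

Since it's your last flask, split it across three tubes and strain each as its turn comes. If the event rate stutters, stop and swap tubes before it blocks.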